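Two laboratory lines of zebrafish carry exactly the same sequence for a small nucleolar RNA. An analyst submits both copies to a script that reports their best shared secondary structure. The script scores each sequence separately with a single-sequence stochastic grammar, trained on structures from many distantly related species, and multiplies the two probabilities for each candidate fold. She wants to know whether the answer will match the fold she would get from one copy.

Most people would assume that it matches, and the algebra agrees.

Let p(S) be the grammar's probability for the sequence with structure S. Identical copies score p(S) × p(S) = p(S)². Squaring preserves the order of probabilities, so the same structure wins.

A pairwise grammar trained on diverged homologs is different. Its joint emissions can reward unchanged bases more when they are paired, adding false pairs to identical inputs. This script scores the copies separately, so no such reward exists. She can use its output as the ordinary single-sequence prediction.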